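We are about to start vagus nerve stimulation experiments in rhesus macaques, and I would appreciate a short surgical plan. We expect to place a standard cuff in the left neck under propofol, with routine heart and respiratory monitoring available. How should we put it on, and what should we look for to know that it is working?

A cuff can stimulate every nerve it holds, and the rhesus left vagus usually has the sympathetic trunk beside it, sometimes merged. Cuffing without checking can catch both, which appears to be capable of raising heart rate, though evidence is scant. So trace the trunk, separate it and seat the cuff with it outside. Open the shared sheath only when the nerves are merged. Under propofol, 30-second trains should slow breathing from about 1 mA while barely affecting the heart. If the pulse quickens, check for enclosed sympathetic tissue, reposition and stimulate again before closing.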